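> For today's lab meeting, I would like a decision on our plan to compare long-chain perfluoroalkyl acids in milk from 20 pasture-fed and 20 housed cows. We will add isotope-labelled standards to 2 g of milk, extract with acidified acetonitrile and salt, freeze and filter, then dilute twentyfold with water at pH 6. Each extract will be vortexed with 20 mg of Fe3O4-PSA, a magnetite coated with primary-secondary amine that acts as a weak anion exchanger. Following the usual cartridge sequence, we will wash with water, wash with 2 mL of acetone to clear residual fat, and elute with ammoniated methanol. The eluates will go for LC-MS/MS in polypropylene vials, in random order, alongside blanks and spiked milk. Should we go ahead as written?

The plan depends on the acids remaining bound during the acetone wash. That expectation comes from weak anion exchange cartridges, which tolerate organic washes, but nothing stated shows that it holds for these particles.

Loading is the lesser concern. At pH 6 the acids are anionic, many amines should be protonated, and twentyfold dilution favours adsorption. Yet good capture would not prove that ion exchange is doing all the work. Long perfluorinated chains are also driven onto surfaces by their poor compatibility with water, and that contribution disappears in acetone. The remaining attraction requires charged amines, whose protonation may not persist well after an unbuffered water wash and a change of solvent. From general analytical practice, PSA is also used to clean acetonitrile extracts while these analytes stay largely in solution. The fat wash could therefore act as an elution.

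Against this, ion pairs can be strong in organic solvent, and acetone contains no base to strip the protons. Retention may survive. However, 2 mL is a large wash for 20 mg of particles, so even moderate weakening could remove much of the sample. Substantial loss is a credible risk, though not an established one.

The existing safeguards would not prevent it. Labelled standards correct proportional losses but cannot restore a signal that falls below detection, which matters at the trace levels expected in milk. Spiked milk could even show acceptable corrected recovery despite poor absolute recovery, and would be read only after the study extracts had been used. Contamination and instrument drift are already addressed by blanks and random order.

The decision is to hold the 40 samples for a short pilot. Spiked milk should be processed with and without the acetone step, analysing the acetone wash as well as the eluates and judging absolute recovery against extracts spiked after preparation. If the acids appear in the wash, acetone should be omitted, provided that freezing and filtration leave an acceptably clean eluate. If they remain bound, the method can proceed as written.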